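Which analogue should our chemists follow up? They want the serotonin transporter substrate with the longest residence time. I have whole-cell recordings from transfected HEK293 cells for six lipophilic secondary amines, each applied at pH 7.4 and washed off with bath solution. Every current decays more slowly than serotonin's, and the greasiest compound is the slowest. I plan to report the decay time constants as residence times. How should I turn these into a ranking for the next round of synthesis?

**Best answer:** Record them again before ranking, because you may be selecting for accumulation in cells. These amines enter as neutral bases, seep out during the wash and keep reactivating the transporter.

Use a pH 5.5 MES bath from the start, for serotonin too. That cuts the permeant fraction about 80-fold, although enough can still enter to prolong a buffer wash. So apply each compound for 5 seconds at five to ten times its Km, then switch straight into 100 µM cocaine at pH 5.5, within 100 ms. This catches returning transporters before substrate can rebind. Fit single exponentials and compare with identically treated serotonin, which should decay at about 3 s⁻¹.

Your entire ranking may vanish. Analogues that match serotonin leave at least as fast as the transporter's return step, so their residence times are unresolved. Only slowness that survives blocker supports slow release, and a slow conformational step could also explain it.

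Labs have had mixed results with this approach, so compare buffer and blocker on your slowest analogue before advising the chemists.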